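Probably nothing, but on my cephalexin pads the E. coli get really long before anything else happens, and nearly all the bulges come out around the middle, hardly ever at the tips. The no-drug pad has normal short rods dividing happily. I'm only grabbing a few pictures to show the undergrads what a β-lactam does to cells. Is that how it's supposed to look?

Yes, that's just how cephalexin should look. It mainly blocks PBP3 (FtsI), the enzyme that builds the division septum, so the cells keep elongating without dividing. Bulges appear around the middle because wall-cutting enzymes still act at the stalled division site, letting the membrane push out. The tips are old, largely inert wall and rarely give way.

For the undergrads, I'd take three pictures at the same magnification, with scale bars:

- Show the no-drug rods dividing normally.
- Show a long, smooth filament.
- Show a bulging filament, ideally beside a pale, burst one.

Take a frame every 30 seconds or so if you'd like to catch a burst. It's also worth telling them that shape depends on the β-lactam's target, so mecillinam, for example, makes round cells.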